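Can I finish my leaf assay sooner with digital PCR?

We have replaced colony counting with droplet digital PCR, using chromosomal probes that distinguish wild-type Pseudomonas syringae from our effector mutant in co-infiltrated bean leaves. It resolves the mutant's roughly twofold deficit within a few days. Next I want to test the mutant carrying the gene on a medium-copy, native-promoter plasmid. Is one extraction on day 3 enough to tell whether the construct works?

A day 3 result could label a working construct a failure. Plasmid rescue may not emerge until well into the population plateau, and a more precise instrument cannot detect recovery that hasn't happened.

Choose extractions from a viable-count curve of wild type, covering rapid growth, early plateau and late plateau. In bean at 5 × 10⁴ CFU/ml, try days 4, 7 and 14, with the last specified as primary. That timing has a slim basis, so let your series test it.

Run separate 1:1 competitions against wild type for the mutant, complemented strain and empty-vector control. Sample each at least in triplicate on every date, across three experiments.

From chromosomal copy numbers, compute (test/wild type in leaf) ÷ (test/wild type in inoculum). Analyze the logs and report confidence intervals. A complemented index significantly above a still-attenuated mutant's indicates rescue: partial if below 1, and possibly full if indistinguishable from 1.

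Plate some late samples too, both to check plasmid retention and because PCR also counts DNA from dead cells.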